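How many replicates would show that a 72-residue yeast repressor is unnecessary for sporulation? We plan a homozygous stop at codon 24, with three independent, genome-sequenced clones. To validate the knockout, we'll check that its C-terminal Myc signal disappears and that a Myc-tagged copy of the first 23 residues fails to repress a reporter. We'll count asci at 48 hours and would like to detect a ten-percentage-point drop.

Most people would ask about background mutations, but your independent, sequenced clones cover that.

Before counting replicates, notice that you will validate one molecule and sporulate cells containing another. An appendage that is large relative to its carrier can block the carrier's contacts while leaving its abundance normal. Microbiologists meet this when an enzyme reporter on one end of a well-expressed protein prevents its delivery into host cells, possibly by masking a signal.

Your mutant could make 23 untagged residues that the blot cannot see, and Myc adds ten to the test copy. If only the bare peptide represses, both checks will pass, and a needed protein may look unnecessary. More replicates would just tighten the error bars around that mistake.

A remnant of about this length can apparently be fully functional until tagged, so a dead fusion doesn't prove a null. That rests on one other protein and is only a suspicion for yours. To settle it, delete the coding sequence, sparing overlapping genes, and measure the reporter in wild type, the untagged stop mutant and the deletion. Calculate (null − mutant)/(null − wild type), where near zero supports loss and near one means retention. Then estimate culture-to-culture variation in a pilot, and size the sporulation experiment for deletion versus wild type.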